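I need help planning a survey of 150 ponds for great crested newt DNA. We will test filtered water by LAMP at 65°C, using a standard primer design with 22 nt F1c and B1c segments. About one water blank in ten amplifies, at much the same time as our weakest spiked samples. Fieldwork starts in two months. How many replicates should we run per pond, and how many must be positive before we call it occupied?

Reduce that background before choosing a rule. With three independent wells, accepting any positive would misclassify about a quarter of empty ponds, while demanding more positives would miss sparse populations.

Shorter stems often clean up LAMP, and probably still close because they fold within one strand. Order four FIP/BIP pairs with F1c and B1c both shortened at the 5′ end, to roughly 17 nt (stem Tm 57°C), 15-16 nt (52°C), 14 nt (47°C) and 12 nt (40°C). Keep everything else fixed and check the full primers for dimers. Give each pair 90 minutes with replicate positives and blanks, group them by their worst blank, and adopt the fastest of the cleanest group. These lengths are only lightly tested, so be ready to change target site if none is clean.

Then run about 20 negatives and a dilution series in pond extract, since sensitivity may have shifted. Use the per-well detection and false-positive rates, with their uncertainty, in a binomial calculation to choose the replicate number and calling threshold.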